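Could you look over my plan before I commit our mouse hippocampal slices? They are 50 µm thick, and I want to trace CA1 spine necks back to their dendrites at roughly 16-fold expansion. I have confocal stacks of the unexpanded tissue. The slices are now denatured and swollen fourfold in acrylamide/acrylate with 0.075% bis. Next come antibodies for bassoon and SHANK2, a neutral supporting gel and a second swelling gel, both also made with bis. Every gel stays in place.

Your sequence needs two quenches. A set bis gel still carries unreacted vinyl groups that washing cannot remove. A gel cast directly inside it can bond to them, which may restrict swelling and distort those necks.

Before staining, gently agitate the gels in monomer-free water containing 0.2% ammonium persulfate and 0.2% TEMED for 2.5 hours at 37 °C. The radicals consume the vinyl groups. Clear the initiator with two 30-minute water washes, first at 37 °C and then at room temperature.

Stain, re-expand and cast the neutral gel. That gel introduces fresh vinyl groups, so repeat the treatment and washes, checking on a spare slice that the dyes tolerate it. Then cast the final gel and swell it in water.

How much quenching alone helps is uncertain, so leave an adjacent slice unquenched. Register both to your original stacks and compare expansion, residual distortion and neck continuity. Bassoon and SHANK2 should sit about 150 nm apart once you divide by the measured expansion factor.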